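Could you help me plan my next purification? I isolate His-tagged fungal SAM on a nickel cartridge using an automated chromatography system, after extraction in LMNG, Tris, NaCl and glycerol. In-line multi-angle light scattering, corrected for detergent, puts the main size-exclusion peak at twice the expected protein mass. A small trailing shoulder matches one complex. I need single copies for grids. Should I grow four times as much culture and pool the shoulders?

Change the extraction first by including 200 mM arginine, and maintain it until the protein leaves the nickel cartridge. SAM can pair artificially through exposed barrel edges in detergent, so scaling up would mostly make more material to discard. Adding arginine afterward is not known to reverse this.

1. Split a small membrane batch into portions with and without arginine. Readjust to pH 8.0, chill, and add 2% LMNG last for 1.5 hours.
2. Wash the treated portion in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 200 mM arginine, 0.02% GDN and 20 mM imidazole. Raise imidazole to 300 mM for elution. Use no EDTA.
3. Examine the flow-through and washes, because this nickel version is untested and arginine can weaken binding. If much escapes, lower the imidazole, reduce arginine or move to a Strep tag.
4. Use arginine-free size-exclusion buffer, concentrate, and compare both portions by blue-native PAGE and light scattering.

Aim for mostly single complexes at the lowest effective dose, and verify that no subunit has been lost before scaling up.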